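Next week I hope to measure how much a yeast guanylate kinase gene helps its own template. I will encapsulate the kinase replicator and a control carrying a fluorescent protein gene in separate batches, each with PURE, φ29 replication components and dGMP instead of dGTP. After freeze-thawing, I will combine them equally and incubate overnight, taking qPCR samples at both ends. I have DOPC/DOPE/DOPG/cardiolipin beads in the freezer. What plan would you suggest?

Those beads will make the gene look less useful than it is. Your control cannot replicate alone on dGMP, but it will amplify substantially beside kinase liposomes, even though you loaded it separately and nucleotides are charged.

Coat a fresh batch with DOPC, DOPE, DOPG, cardiolipin and cholesterol at 35, 25, 8.5, 1.5 and 30 mol%, respectively. Calculate the advantage as the kinase template's fold amplification divided by the control's. Cholesterol should roughly double that number, while leaving some control replication. Schedule the coating right before encapsulation and use the new beads for both batches.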